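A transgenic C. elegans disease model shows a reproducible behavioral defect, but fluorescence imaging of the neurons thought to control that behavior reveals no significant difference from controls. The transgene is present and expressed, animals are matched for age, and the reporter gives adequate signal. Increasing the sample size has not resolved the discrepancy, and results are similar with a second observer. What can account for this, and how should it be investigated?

Most likely, the neurons malfunction while still looking normal, since a cell-filling reporter reveals little about signaling. I would investigate in this order:

1. Test function with calcium imaging or optogenetic stimulation, and examine synapses with a marker such as tagged RAB-3.
2. Check whether the defect lies in partner neurons or muscle. A normal response to direct muscle stimulation with an agonist points upstream, and cell-specific transgene expression can locate the cause.
3. Look for sampling bias by counting deaths and exclusions, since larger samples cannot recover lost animals. Image individuals with known behavior, including older ones.
4. Exclude an insertion or background effect using outcrossing, an independent line and a nonpathogenic transgene control.

Meanwhile, if you scored only somas or beading, rescore your images for axon path. Kinked or hooked HSN axons can accompany egg-laying failure in APOE4 worms, though this readout needs validating against behavior in other models.

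If transgene knockdown in the imaged neurons restores behavior, that supports dysfunction without visible degeneration.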